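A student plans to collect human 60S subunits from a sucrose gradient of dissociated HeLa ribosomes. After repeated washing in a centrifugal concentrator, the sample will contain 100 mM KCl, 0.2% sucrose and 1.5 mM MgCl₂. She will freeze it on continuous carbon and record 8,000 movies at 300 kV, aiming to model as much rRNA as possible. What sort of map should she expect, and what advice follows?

Model answer: The washes nearly eliminate a major component of the medium in which the particles were isolated. Such a step assumes that the component was doing nothing useful. If it was protective, the most exposed structures are likely to suffer first, and a quality score dominated by the sturdy interior will hide the loss.

Here the component is sucrose, and the score is overall resolution. She may well obtain a core near 2 Å, but with disordered peripheral rRNA and some particles crowded against neighbours. Continuous carbon does not rule this out. Damage at the air–water interface or concentrator membrane is a possible explanation, although unproven. Her model would be incomplete, and she might wrongly describe everything missing as naturally flexible.

Free subunits do better when some sucrose stays with them. She should replace the washes with one sixfold dilution that leaves 12% sucrose, concentrate to about 2 µM, and dilute tenfold just before freezing, taking 1.2% as a starting point. Any low-sucrose map should be compared with this one at equal particle numbers, with both filtered to about 6 Å. The L1 stalk and expansion segments will remain less well resolved than the core, but density that returns points to damage during preparation.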